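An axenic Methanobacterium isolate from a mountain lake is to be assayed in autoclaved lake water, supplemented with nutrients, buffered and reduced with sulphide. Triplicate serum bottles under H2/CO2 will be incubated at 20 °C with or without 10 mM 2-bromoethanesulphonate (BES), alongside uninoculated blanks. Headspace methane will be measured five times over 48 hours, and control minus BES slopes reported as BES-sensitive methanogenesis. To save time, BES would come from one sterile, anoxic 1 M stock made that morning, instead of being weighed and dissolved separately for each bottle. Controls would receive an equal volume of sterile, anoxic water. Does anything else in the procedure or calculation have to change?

Going from 1 M to 10 mM is a hundredfold dilution, so a 50 mL culture would receive about 0.5 mL. That dilutes cells, nutrients, buffer and sulphide by 1% and takes a similarly small bite from a typical headspace. The controls receive the same volume, so both effects are matched and cannot create a difference between slopes.

Oxygen is the contaminant I would care about with a methanogen. Even air-saturated water at that dose would add only about 2.5 µM, against sulphide typically near a millimolar. These additions are anoxic, so the real input is far lower and is shared by both treatments. The stock is also sterile, which keeps the culture axenic.

The usual sodium salt of BES dissolves readily at 1 M, and hydrolysis over a morning at room temperature should be negligible. Sulphide can slowly attack the carbon bearing the bromine, but BES is in roughly tenfold excess and would meet the same sulphide if weighed in separately. Likewise, the extra 10 mM sodium comes with the dose however it is delivered. A few percent of pipetting error should hardly affect inhibition at a concentration ordinarily well above what a pure culture needs.

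One shared stock does mean that a weighing mistake would reach all three treated bottles. Against that, weighing about two grams once for 10 mL is at least as reliable as weighing a tenth of a gram repeatedly. The triplicates are there to capture variation between cultures, which they still do.

As for the calculation, methane partitions overwhelmingly into the headspace, and equal liquid and gas volumes give both treatments the same conversion to amount. The blanks cover background methane, and five readings show whether a slope is a fair summary. Any production surviving the inhibitor is subtracted, just as the term BES-sensitive implies.

Nothing else in the procedure or calculation needs to change, so use the single fresh stock with the matched water addition.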